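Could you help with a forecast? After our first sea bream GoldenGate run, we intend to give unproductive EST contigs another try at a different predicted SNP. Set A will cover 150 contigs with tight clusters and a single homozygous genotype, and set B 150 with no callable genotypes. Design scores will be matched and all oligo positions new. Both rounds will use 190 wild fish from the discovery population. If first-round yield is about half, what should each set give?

Many people would fear that the test fish are too few or too distant to show the alleles, but 190 from the discovery population will reveal any usefully common variant.

What separates your sets is that one holds predictions that were checked and found wanting, and the other predictions that never got checked. Only the first outcome tells you much about the underlying evidence, and whatever misled you once is still there to mislead you again.

In set A, the tight clusters show that the chemistry worked and the promised allele was missing. The reads behind it probably contain errors or represent a rare haplotype, and those same reads may be behind your replacement SNP. In set B, an intron or an unnoticed variant probably disrupted an oligo, and a new position can escape it. Set A looks safer, but favouring it would cost you markers.

Expect B to behave much like untried contigs and give about 75 markers, and A to give about 50. Assay failure hardly follows a contig to its next site, while monomorphism does so strongly. Both sets should produce working assays at broadly similar rates, but roughly three-quarters of those in B should be polymorphic, against half in A. The evidence for these sizes is thin, so treat them as planning figures.

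Keep all of B, and replace A with untried contigs wherever you can, however well its designs score. Retain only the genes you really need from A, allowing three assays per usable marker instead of two.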